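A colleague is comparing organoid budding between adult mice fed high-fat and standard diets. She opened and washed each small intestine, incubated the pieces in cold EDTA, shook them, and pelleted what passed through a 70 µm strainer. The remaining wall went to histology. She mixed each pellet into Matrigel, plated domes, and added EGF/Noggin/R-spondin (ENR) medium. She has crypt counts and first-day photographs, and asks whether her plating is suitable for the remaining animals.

A hasty review would fault her for mixing cells directly into gel and have her change a sound protocol halfway through. Direct embedding is a problem when fetal-like spheroids are started from a collagenase/dispase digest of the adult mouse intestinal wall left after crypt release. Most such preparations fail in domes, so those cells are given an hour in liquid medium to attach on set Matrigel before being covered.

Her pellets contain crypts released by EDTA, and the wall was never digested. Crypts carry active stem cells and grow readily when suspended in gel. She should continue as usual:

1. Keep the time in EDTA and the shaking consistent between animals, and process both diet groups in each session so that handling does not track diet.
2. Inspect the strained fractions and choose those rich in intact crypts, with few villus fragments.
3. Wash in cold basal medium, count the crypts, and pellet the same number from each mouse, because crowding affects growth.
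4. Resuspend in Matrigel on ice, avoiding bubbles. A few hundred crypts per 50 µL dome is a reasonable starting density.
5. Place the domes in a warmed 24-well plate and let them set at 37°C for 10–15 minutes.
6. Add 500 µL ENR per well, incubate at 37°C in 5% CO2, and replace the medium every two to three days. Keep R-spondin throughout, since these organoids depend on it.
7. Photograph all cultures at the same age and count buds without knowing the diet. Average the wells from each mouse and compare the groups with the mouse as the replicate.
8. If she needs the cultures for longer, break them up and replate in fresh domes about weekly.

Should a preparation grow poorly, she should first check crypt quality and the activity of the growth factors. Her plating can stay as it is.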